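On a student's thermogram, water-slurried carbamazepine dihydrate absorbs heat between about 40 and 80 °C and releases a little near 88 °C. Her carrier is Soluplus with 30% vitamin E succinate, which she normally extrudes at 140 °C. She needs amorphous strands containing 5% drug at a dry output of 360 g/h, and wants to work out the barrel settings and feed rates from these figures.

The endotherm arises as water leaves, and the exotherm suggests that a disordered residue is rebuilding a lattice. The drug is thus easiest to dissolve after drying begins but before it reaches about 85 °C.

Carrier powder, however, is still viscous or incompletely melted there. Ingredients heated together share one temperature history, so the drug would recrystallize before the carrier was ready. They need separate histories, and therefore separate entrances.

Melt the carrier alone at 140 °C, then set the remaining zones to 60 °C and introduce the dihydrate there. Probe the melt, since it can run 5–10 °C hotter. Unmixed drug can recrystallize even at this setting, so put 90° kneading discs right after its entrance, followed by long-pitch conveying elements.

Mass balance gives the rates. The drug contributes 360 × 0.05 = 18 g/h, leaving 342 g/h of carrier. At 13.2% water, the dihydrate feed is 18 / 0.868 = 20.7 g/h.

The thermogram only suggests disorder, so confirm the advantage under polarized light against identically processed anhydrous drug.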